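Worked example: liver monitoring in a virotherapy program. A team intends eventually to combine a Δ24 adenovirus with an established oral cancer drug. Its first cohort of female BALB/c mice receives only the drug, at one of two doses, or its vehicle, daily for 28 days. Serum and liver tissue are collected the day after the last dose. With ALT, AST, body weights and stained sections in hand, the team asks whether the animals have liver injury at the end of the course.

Conventional practice relies on one final blood sample, which can overlook damage that comes and goes at another time. This weakness matters after an intravenous dose of Δ24 adenovirus. Enzymes may climb early as capsid exposure kills Kupffer cells, or later, sometimes steeply, in association with hepatic viral gene expression. Such animals require samples at roughly 12 hours and at 48–72 hours.

This cohort received only an oral drug or vehicle. Neither viral process can be operating, and the final sample directly addresses the state of the liver after repeated dosing. The conventional analysis therefore applies. Compare ALT and AST at each dose with vehicle by one-way ANOVA and Dunnett's test, taking logarithms if the values are skewed. Read them alongside weights and histology. If all are unremarkable, report no evidence of liver injury at the end of treatment.

The paired bleeds become necessary when the combination cohort receives virus. Because reported time courses are inconsistent, the team should then verify the schedule with its own vector and strain.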